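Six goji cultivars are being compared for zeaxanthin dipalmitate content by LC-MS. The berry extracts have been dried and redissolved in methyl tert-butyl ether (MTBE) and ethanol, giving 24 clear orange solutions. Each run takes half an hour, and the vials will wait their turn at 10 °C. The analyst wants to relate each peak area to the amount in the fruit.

Area reflects only what is dissolved at injection. Cooling lowers this ester's solubility, even with MTBE present, and it probably crystallizes slowly. If a fraction f disappears hourly, area after t hours is A₀(1 − f)^t. At 10 °C, f can be roughly a tenth, so six hours halves the signal and queue position masquerades as cultivar.

Comparable areas therefore require f near zero. Set the tray to 20 °C, and control oxidation by extracting with 0.1–0.2% butylated hydroxytoluene. Since f probably varies among extracts, confirm stability by injecting the richest hourly for twelve hours.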